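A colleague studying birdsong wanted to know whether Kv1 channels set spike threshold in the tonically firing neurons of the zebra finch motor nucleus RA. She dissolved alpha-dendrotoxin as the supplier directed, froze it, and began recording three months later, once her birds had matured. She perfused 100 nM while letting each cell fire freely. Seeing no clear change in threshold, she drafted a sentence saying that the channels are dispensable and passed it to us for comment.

The sentence is premature, chiefly because of the three-month wait. Following the supplier's directions does not ensure that frozen dendrotoxin stays potent, and a weak batch would give these same traces.

She should send a remaining aliquot through her own tubing onto a known responder, such as rodent Purkinje cells, whose spontaneous inhibitory currents should increase. A response would support the finch recordings. Without one, she needs to repeat them with newly dissolved toxin, ideally within four weeks. That window is a precaution from a single laboratory's experience, so the direct test counts for more.

Letting the cells fire freely creates a second difficulty. Any depolarization inactivates sodium channels and pushes threshold upward, opposing a fall that is only about 1.5 to 4 mV in cerebellar nuclear neurons and may differ in birds. With fast synaptic transmission blocked, she should inject current to return interspike voltage to baseline, average at least 50 peak-aligned spikes per condition, and take threshold at 10 V/s. For now, her draft should state the stock's age and describe the outcome as inconclusive.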